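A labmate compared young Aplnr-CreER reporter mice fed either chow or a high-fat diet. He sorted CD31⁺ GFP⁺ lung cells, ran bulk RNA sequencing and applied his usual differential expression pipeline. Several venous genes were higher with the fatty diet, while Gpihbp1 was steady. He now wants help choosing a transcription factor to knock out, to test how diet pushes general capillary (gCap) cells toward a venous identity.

Before choosing a target, establish which cells supplied the venous RNA. A few more venous cells in the tube could produce this pattern without any gCap cell changing. Steady Gpihbp1 fits either explanation, as labeled venules carry that transcript.

The sort is only gCap-enriched. Expect approximately 4% of the lineage in tissue to lie in veins and arteries, including large trunks. The narrowest vessels may go uncounted, and the fraction reaching the tube is unknown.

He should repeat the sort in both diet groups, piloting a CD157⁻ Kit-high gate against fluorescence-minus-one controls. To validate it, he should compare parent, selected and excluded cells for Slc6a2, Amigo2 and Gja5, looking for depletion while Aplnr is retained. Because truly altered gCap cells might lose Kit and be discarded, single-cell profiles or stained sections should confirm where the venous genes are expressed.

Only factors that change within capillary cells belong on the shortlist. Any later knockout using this driver will also reach some veins and arteries, so he must check where its phenotype arises.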